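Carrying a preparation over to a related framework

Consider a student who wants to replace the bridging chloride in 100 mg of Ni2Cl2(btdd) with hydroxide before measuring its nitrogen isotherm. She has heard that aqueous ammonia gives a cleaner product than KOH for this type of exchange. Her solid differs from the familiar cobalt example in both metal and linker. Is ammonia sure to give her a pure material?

No, although it is the first thing to try. In Co2Cl2(bbta), aqueous KOH can leave significant Co(OH)2, while ammonia removes essentially all the chloride and largely avoids that impurity. The finding has only a small base of diffraction data and varies among laboratories. Whether it extends to other metals and linkers is unsettled. She should assume that Ni(OH)2 is possible, and that losing chloride while keeping framework reflections does not exclude it.

The starting recipe uses 100 mL of 1 M aqueous ammonia per 100 mg of desolvated solid. Give three room-temperature soaks of 24 hours, filtering and renewing the solution between them. Then soak in water for three days, with daily changes, until the supernatant is no longer basic. Rinse with methanol, dry for 12 hours at 160 °C under vacuum, and keep under nitrogen.

She should first try this on 20 mg in 20 mL, then measure chlorine and search the powder pattern for Ni(OH)2. A crystalline, chloride-free framework without those reflections is her signal to convert the remaining 80 mg.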